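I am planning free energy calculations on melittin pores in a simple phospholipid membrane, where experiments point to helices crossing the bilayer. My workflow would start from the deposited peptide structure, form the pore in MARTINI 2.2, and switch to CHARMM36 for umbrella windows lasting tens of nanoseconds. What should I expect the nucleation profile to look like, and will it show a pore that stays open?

The answer depends on the secondary structure you assign at the coarse-grained stage. In cholesterol-free POPC, expect the crystal-derived kinked assignment to give a nucleation free energy roughly 25 kJ/mol above that of a continuous helix. In that membrane, only the helix gives a metastable pore. Both curves look converged, so the usual check will not warn you. Results are not uniform across labs, which makes it necessary to test this in your membrane.

The gap arises because 50 ns atomistic windows do not erase their starting structures. Kinked preparation leaves a mixture of U-shaped and spanning peptides, while helical preparation leaves mostly spanning ones. Trapped U shapes might stabilize the pore less, but kinked preparation also puts fewer peptides in the coarse-grained pore, which could explain the difference instead. That assignment frees both end residues as well as the hinge, so attribute any gap to the assignment as a whole.

1. Since experiments indicate spanning helices, make a continuous helix your working default. Apply 60° proper dihedrals with 400 kJ/mol force constants along the entire backbone, including the ends.
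2. Prepare the kinked version identically in the same membrane, because hinged peptides can also span it.
3. Run three independent replicas of each assignment.
4. After backmapping and 50 ns of atomistic simulation, count the pore-lining peptides and classify their shapes.
5. Compute both profiles even if the open pores look alike, since the windows leading up to them also contribute.
6. Compare the free energies against the replica error, and look for an open-pore minimum in each curve.

Agreement with structural experiments does not validate the helical free energy, as an imposed helix may persist and give too low a value. If the profiles agree within replica error, use the helix. If they disagree, report both as dependent on preparation.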